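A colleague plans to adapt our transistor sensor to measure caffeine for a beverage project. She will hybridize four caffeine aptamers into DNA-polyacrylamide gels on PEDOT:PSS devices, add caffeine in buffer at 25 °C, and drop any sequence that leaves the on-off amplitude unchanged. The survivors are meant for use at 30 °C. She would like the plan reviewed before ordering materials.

The rejection rule is premature. On such devices, a cortisol aptamer's signal can reverse between about 20 and 35 °C and vanish midway, although it still binds in solution. Whether caffeine aptamers do this is unknown, so she should check. She should record the signed response to a near-saturating dose at 21, 25, 30 and 35 °C, alongside vehicle and nonspecific DNA controls. Silent cases need titration calorimetry at the silent temperature before being called nonbinders. Approve the plan with those additions, and take each polarity from the 30 °C result.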